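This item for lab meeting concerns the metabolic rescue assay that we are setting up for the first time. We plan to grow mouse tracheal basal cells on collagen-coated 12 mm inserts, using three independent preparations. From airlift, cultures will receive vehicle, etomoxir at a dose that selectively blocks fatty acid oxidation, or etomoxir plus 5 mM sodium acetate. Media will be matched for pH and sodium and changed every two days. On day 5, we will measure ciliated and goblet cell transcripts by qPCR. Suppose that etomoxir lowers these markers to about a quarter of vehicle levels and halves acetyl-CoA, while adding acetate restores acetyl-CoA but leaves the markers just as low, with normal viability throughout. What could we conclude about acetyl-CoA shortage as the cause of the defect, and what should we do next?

My first instinct is to say that acetyl-CoA came back and differentiation did not, so the shortage cannot be the cause. That only follows if acetate repaired the relevant shortage without doing harm of its own.

I can set aside several alternatives. The etomoxir dose is selective, viability is normal, and pH and sodium are matched. The recovered acetyl-CoA also argues against failed uptake or activation.

Where does the acetate end up, though? It can be activated in mitochondria or in the cytosol and nucleus, so a normal total could hide a depleted compartment. It also doesn't replace the NADH and FADH2 generated by beta-oxidation itself. The first possibility would limit my conclusion, while the second offers another cause for the defect.

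Then I have to ask what else 5 mM acetate does. Its activation consumes ATP and generates AMP, and it can alter histone acetylation and signal through short-chain fatty acid receptors. Any of these might hold back differentiation in healthy, viable cells, though labs' results on such an effect are mixed. Acetate could then be correcting the etomoxir defect while suppressing the same markers itself. Landing at the same low level would be something of a coincidence, unless a quarter of vehicle is simply the undifferentiated baseline at day 5, which is plausible. This is a new assay, and acetate never appears without etomoxir, so I can't exclude it.

I would therefore conclude only that restoring total acetyl-CoA with this acetate treatment did not restore the markers. Shortage is not yet ruled out as the cause.

Next I would run the same three arms plus acetate alone, in all three preparations, measuring both markers and acetyl-CoA. If acetate alone lowers the markers, the rescue is uninterpretable until repeated at a tolerated dose. If it leaves them intact, a bulk shortage is unlikely to be the whole explanation. I lean towards the second outcome, but not strongly enough to omit the fourth arm.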